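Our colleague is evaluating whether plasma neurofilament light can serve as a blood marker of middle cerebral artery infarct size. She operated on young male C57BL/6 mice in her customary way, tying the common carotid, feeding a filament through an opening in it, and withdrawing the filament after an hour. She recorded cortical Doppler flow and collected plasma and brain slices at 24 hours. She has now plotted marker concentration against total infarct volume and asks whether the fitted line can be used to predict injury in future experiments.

Keep the common carotid open, and rebuild the calibration on that basis. Her entry route saves ten to fifteen minutes, but it cuts off the posterior cerebral artery in mice lacking a basilar connection, which is about half the strain. Many can develop hippocampal and thalamic infarcts, with lesions around twice the usual size. Her line could largely separate mice with two injured territories from mice with one, while predicting little within the intended territory.

She should first look at her posterior slices and mark affected animals on the plot. Good Doppler traces over the middle cerebral territory do not clear them.

The repeat operation, under anesthesia, should run in this order.

1. Retract the hyoid gently rostrally, using a suture around its tip at the stylohyoid attachment.
2. Divide the ligated occipital artery and shift the posterior digastric belly laterally, exposing the pterygopalatine artery while protecting adjacent nerves.
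3. Make an external carotid stump by cutting between two distal ligatures.
4. Close the pterygopalatine artery with a releasable knot. Otherwise, collateral flow keeps the infarcts variable.
5. Keep the stump sutures taut against bleeding and insert a 0.23 mm filament, appropriate for 20–26 g mice. Its coating should be just 1.5 mm long, since longer ones can obstruct the posterior artery despite an open carotid.
6. Stop advancing at the abrupt Doppler drop and anchor the filament at the stump, with nothing tied or clipped on the common or internal carotid. Unless the drop exceeds 80%, check placement and the pterygopalatine knot.
7. Pull the filament after 60 minutes, tie off the stump, and free the pterygopalatine artery.

She should then regress edema-corrected infarct percentage on marker concentration, calculating it as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

The technique rests on little evidence and has not worked equally well everywhere. She should confirm posterior sparing in a pilot, examining coating length and carotid patency if it fails. Her calibration will apply only to this occlusion time and sampling time.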